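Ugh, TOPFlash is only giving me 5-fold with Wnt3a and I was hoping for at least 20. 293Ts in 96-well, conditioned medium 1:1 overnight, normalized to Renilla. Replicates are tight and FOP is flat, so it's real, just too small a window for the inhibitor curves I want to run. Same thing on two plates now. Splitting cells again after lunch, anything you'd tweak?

My first suspect is weak conditioned medium, followed by a high baseline from too much reporter. Seed an extra plate today and test these side by side:

1. Try 25, 50 and 80% conditioned medium against matched control medium, with a fresh batch if available. If the signal is still climbing at 80%, Wnt is limiting.
2. Add R-spondin 1 at 50 to 100 ng/mL, or about 10% R-spondin conditioned medium. It preserves surface Wnt receptors and is the tweak most likely to get you past 20-fold.
3. Compare 10, 25 and 50 ng TOPFlash per well with 1 to 5 ng TK-Renilla. If you have the original reporter, borrow Super8xTOPFlash, which has a much larger window.
4. Seed about 15,000 to 20,000 cells per well so they aren't overgrown at readout. Transfect tomorrow, stimulate 24 hours later, and read after 16 to 24 hours.

Include 5 µM CHIR99021 as a positive control. A big CHIR response points to the medium or receptors, while a weak one points to the reporter or cells, so change the plasmid or thaw an earlier passage. Check raw Renilla too, since a rise with treatment shrinks your ratio.

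If the medium stays weak, use 100 ng/mL recombinant Wnt3a plus R-spondin. CHIR also works for the curves, provided your inhibitors act downstream of GSK3.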